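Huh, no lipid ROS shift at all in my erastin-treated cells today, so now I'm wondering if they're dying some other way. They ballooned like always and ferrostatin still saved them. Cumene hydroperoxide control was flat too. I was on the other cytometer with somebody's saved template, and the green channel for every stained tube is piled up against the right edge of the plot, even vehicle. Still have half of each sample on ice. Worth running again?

Yes, run them again now. The green detector was almost certainly saturated by that template's settings, which would hide any shift and explains the flat cumene control. Ballooning and ferrostatin rescue still point to ferroptosis.

Assuming this is C11-BODIPY, start with a little stained vehicle and lower the FITC voltage or gain until the peak sits in the lower third of a log axis. Then check that the cumene sample shifts right and stays on scale. Clear any inherited compensation, check your scatter and singlet gates, and record about 10,000 intact cells per tube at fixed settings. Collect red too, so you can use the green to red ratio. The earlier files can't be rescued if the signal was clipped.

Keep the tubes cold and dark, and add DAPI if you have a violet laser, since dying cells won't hold up well. After more than a couple of hours, treat the result as provisional, and rerun vehicle at the end to check for drift.

If cumene is still flat with everything on scale, repeat with fresh cells, dye and cumene, staining at about 2 µM for 30 minutes at 37°C. Harvest before widespread ballooning, include erastin plus ferrostatin, and save your own template.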